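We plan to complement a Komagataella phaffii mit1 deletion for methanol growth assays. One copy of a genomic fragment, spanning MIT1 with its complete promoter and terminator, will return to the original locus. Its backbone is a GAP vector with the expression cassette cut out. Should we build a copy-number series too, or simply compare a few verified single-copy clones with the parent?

You needn't fear an unfavourable integration site, since the gene is going back where it belongs. Whenever a construct is the sole source of an inducible regulator, though, I ask whether supply will rise with demand. One GAP-driven MIT1 fails that test, giving weak target expression, slow methanol growth and lingering formaldehyde, and so calls for a dosage series.

That failure requires the loss of inducible control. Your vector contributes only its backbone, and MIT1 keeps the promoter that methanol normally turns up. There is no shortfall for extra copies to correct.

Take the second route. Grow two or three verified single-copy clones on methanol beside the parent and the deletion, as in any complementation.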